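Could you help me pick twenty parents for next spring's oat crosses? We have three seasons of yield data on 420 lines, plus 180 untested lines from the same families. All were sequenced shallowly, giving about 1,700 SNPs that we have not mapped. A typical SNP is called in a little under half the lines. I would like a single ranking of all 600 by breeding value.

Your ranking depends on how the gaps are filled. Marker means would pull every line toward average and blur the kinship that predicts the untested ones.

Keep SNPs with up to about 70% missing and impute all 600 lines together, leaving yield out. Use random forest regression, starting from means. Going from the most complete SNP to the least, fit 100 trees to its observed calls using the other SNPs, and update its gaps without rounding. After each pass, calculate sum((new − old)²)/sum(new²). At its first rise, keep the preceding matrix; otherwise finish at ten passes.

If you hide known calls as a check, median recovery R² may be near zero. Do not go back to means for that reason. Prediction pools faint information over many markers, and forests tend to help most under heavy missingness, just where recovery looks worst.

A gain is not guaranteed, so run GBLUP on the forest-filled and mean-filled matrices with identical, repeated folds. Compare correlations between predicted and held-out yield, including within families. Refit the winner on all 420 tested lines and choose parents from its ranking.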